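Dear student,

A platelet count is meant to tell us how many platelets circulate in a patient. Yet in a citrate tube left on a mixer they gradually clump, and after a few hours a normal person can look deficient. The platelets are still in the tube, in a form the counter overlooks. Any method that recognises just the starting form will read low if the sample rearranges while waiting. Now to your project.

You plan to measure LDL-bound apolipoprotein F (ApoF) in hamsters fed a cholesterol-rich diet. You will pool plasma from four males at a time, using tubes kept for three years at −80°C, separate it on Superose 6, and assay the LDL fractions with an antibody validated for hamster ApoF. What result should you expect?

Your LDL window, like the counter, sees only what has stayed as it was. In frozen human plasma, ApoF slowly leaves LDL and elutes near 96 kDa, while the 470 kDa HDL-associated pool appears stable. I therefore suspect that you will get misleadingly low values, although hamster plasma needs its own check.

You cannot shorten the delay as a blood laboratory would, so run one old pool beside fresh plasma from similarly fed animals. Assay every fraction from before LDL until past albumin. If hamsters resemble us, only the old pool should show the late peak, with correspondingly less ApoF on LDL and a similar HDL-associated share. In that case, estimate the original LDL-bound amount by adding the late peak to the LDL peak, leaving the HDL-associated one out.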